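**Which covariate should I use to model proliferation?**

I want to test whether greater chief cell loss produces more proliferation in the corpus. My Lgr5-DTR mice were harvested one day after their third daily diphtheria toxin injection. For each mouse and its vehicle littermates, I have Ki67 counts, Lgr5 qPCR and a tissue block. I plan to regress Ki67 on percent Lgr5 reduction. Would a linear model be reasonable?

**Accepted answer:** Replace your predictor with chief cell loss measured by GIF staining before fitting anything. At your time point, a mouse with hardly any chief cells can show zero Lgr5 reduction. Cells left in the gland and isthmus seem to boost the transcript as Rspo3 rises. Your model could thus treat heavily ablated mice as uninjured and miss a real relationship. Rescaling cannot recover a drop that has vanished, and Lgr5 in situ scores share the problem.

Recut the blocks and stain for GIF, GSII and Ki67. Score full-length glands at comparable corpus positions, noting GIF+GSII+ cells separately because they may be regenerating. Verify cell loss histologically, then use:

x = 1 − (mouse's GIF+ cells per gland ÷ vehicle mean)

Plot Ki67 against x, with one point per mouse. If treated animals all cluster near complete depletion, report a group comparison, since you have little range for a slope.

This behavior is not firmly established, and other labs' experience varies. Plot Lgr5 against x too, to check it locally.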